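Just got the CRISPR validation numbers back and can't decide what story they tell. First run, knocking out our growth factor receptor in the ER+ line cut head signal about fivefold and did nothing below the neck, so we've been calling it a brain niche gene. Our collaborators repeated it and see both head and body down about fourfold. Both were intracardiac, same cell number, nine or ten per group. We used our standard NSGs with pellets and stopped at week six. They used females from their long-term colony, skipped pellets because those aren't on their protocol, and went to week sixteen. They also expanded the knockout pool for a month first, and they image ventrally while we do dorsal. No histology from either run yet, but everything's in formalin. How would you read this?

The head effect has replicated, but I'd stop calling it a brain niche gene for now. My best bet is that the dependency varies with host age and estrogen. Their colony females may be much older, so ask for birth dates and confirm the strain. Mice over a year old can support some ER+ lines in both brain and body without pellets. Estradiol may let body lesions bypass the receptor in your mice, whereas in aged, unsupplemented hosts the cells may need it everywhere. Both results could be right.

Next comes timing, since a body difference might only emerge after week six. The extra month in culture could also have produced a generally less fit pool, although escape of unedited cells would weaken the effect. Imaging orientation changes which organs dominate the signal, but is less likely to explain fourfold.

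First compare their week six images with yours, if available, including absolute control flux. A body deficit already present argues against duration. Then section brains, skulls, hindlimbs and abdominal organs from both runs, staining for human cytokeratin, the receptor and PR as an estrogen readout. Head signal can be skull or jaw, so even the brain claim needs this. Move the tissue to 70% ethanol now to protect the staining, and compare editing and growth in both pools.

If the discrepancy survives, inject one batch of control and knockout cells into young ovariectomized mice with and without estradiol, using matched time points and both views. If theirs were older, add aged, unsupplemented hosts, since simply dropping pellets in young mice may give little growth.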